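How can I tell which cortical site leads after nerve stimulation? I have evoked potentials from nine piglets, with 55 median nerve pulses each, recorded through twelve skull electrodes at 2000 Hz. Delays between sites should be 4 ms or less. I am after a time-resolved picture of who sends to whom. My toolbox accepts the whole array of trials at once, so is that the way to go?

Passing every trial into one General Linear Kalman Filter is common, but at your rate, with typical adaptation constants of 0.02, it can overfit and miss the leading site while matching the signals closely. Keep those constants, choose eight lags, and call the filter once per trial. Compute squared partial directed coherence from each fit, average the results, and compare the sites' summed outflows. Averaging damps spurious links, though peaks will appear a little late. For a joint fit, first downsample with antialiasing to about 500 Hz and cut the order proportionally, provided your interactions survive that.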